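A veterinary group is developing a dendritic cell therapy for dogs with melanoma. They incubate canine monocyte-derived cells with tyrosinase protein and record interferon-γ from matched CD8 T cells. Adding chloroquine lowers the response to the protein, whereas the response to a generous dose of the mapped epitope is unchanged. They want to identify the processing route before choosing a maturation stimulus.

Approximate the response as R = f(M × p), where M is surface MHC-I, p is the fraction carrying the epitope, and f saturates. Generous peptide reaches the plateau, hiding changes in M. With protein, p is small, so lowering either factor lowers R.

M therefore needs direct measurement. Stain identically treated cells and calculate background-subtracted drug/vehicle fluorescence. Below one, inhibition cannot be assigned to processing alone. Limited human evidence suggests chloroquine can lower M.

Because TLR4 signalling can make p proteasome-dependent, infer routes separately with and without concurrent LPS, using inhibitors that preserve M and viability.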